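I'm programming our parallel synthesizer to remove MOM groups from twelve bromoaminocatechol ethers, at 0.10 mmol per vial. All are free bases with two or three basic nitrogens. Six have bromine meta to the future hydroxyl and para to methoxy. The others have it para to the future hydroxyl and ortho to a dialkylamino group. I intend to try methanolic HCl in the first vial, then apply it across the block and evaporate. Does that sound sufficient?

One vial cannot validate both families. Your meta isomers may tolerate HCl, while the other six risk emerging mixed with debrominated and chlorinated products. Their donor groups probably favor protonation at the brominated carbon, letting chloride remove bromine and form a chlorinating mixture. Give those vials HBr, so that the halogen released can rebuild the aryl bromide.

Program 1.0 mL of dry methanol per vial, cooling to −60 °C, and slow delivery of 30 µL of acetyl bromide to control the exotherm. Use an external bath if necessary. Hold for 30 minutes, then stir for about 12 hours at ambient temperature. Verify conversion and evaporate straight to the hydrobromides. Flush HCl from shared lines, dry these vials separately from any containing HCl, and omit electron-rich scavengers.

There is little precedent across substrates, so pilot each compound on a few milligrams. Have the LC-MS software extract ions 78 and 44 below each product's ⁷⁹Br mass, corresponding to bromine loss and chlorine substitution. The latter shows a 3:1 isotope pair. Assign yields only after halide analysis establishes each salt's composition.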